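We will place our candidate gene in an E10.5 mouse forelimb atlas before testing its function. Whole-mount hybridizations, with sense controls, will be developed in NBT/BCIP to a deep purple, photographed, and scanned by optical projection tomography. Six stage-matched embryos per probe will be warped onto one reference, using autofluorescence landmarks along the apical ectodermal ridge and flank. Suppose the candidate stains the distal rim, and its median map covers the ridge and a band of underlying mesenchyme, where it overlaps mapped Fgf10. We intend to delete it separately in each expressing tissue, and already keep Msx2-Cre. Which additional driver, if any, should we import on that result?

Msx2-Cre covers the ridge, so another driver is needed only if the mesenchymal band is real. Sense controls address nonspecific staining, and six matched embryos reduce random variation in stage and alignment. Neither removes an error that follows the specific stain in every embryo.

The NBT/BCIP precipitate could cause such an error. Besides marking transcripts, it absorbs both the excitation light and the emitted autofluorescence. A deeply stained distal rim therefore darkens the very ridge used for registration. Landmarks there may be misplaced or guessed, while sense controls and embryos stained for Fgf10 retain a more visible ridge. The candidate and Fgf10 maps would then be warped differently, and taking a median would preserve the bias. The direction of displacement depends on how the missing landmarks are handled, but the ridge is thin enough that a small error changes the tissue assignment.

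Dense precipitate also transmits very little light along the curved rim, which can spread signal into neighboring tissue during reconstruction. Expression confined to the ridge could thus plausibly produce a mapped band beneath it. Overlap with Fgf10 adds no independent support, because anything displaced inward lands in that domain. The photographs show a distal rim but cannot reliably separate ectoderm from the cells just underneath.

True expression in both layers remains possible, but this map would not establish it. The deciding check is to section a few of the stained limbs across the ridge, ideally including a lightly developed one, and look for cellular signal below the epithelial boundary.

Import no additional driver on the map alone, and proceed with Msx2-Cre. Prrx1-Cre becomes the appropriate import only if the sections show expression in mesenchymal cells.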